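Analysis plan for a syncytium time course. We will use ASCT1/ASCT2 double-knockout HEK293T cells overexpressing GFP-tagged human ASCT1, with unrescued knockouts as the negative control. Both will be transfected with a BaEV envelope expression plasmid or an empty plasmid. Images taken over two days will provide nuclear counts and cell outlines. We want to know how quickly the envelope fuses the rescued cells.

Human ASCT1 will be treated as a functional receptor. Its weakness in this cell background concerns BaEV vector entry, which is hundreds of times poorer than through ASCT2 and makes standard titres misleading. Our endpoint is cell fusion, which overexpressed human ASCT1 supports strongly, and no vector dose is involved.

For each well and time, we will divide nuclei within syncytia by total nuclei, then compare the curves with the empty-plasmid and unrescued controls. Conclusions will cover fusion only. The standard time course will proceed without an entry correction.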